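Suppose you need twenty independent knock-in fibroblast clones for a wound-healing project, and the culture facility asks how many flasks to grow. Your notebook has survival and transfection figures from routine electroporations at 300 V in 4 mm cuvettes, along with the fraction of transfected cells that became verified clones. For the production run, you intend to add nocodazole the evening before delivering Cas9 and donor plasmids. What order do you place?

You need twenty divided by the product of three fractions: survival, transfection among survivors, and verified clones per transfected cell. Divide that by cells per flask, and you have your order.

But look at where your survival figure came from. Those cells never spent a night in nocodazole. Arrested fibroblasts are much easier to kill, and at 300 V you could lose most of them. The slight gain in knock-in won't repay that.

So measure it afresh. Arrest for 15 hours, try 225, 250 and 300 V, and divide next-day live counts by an equally seeded, arrested, unpulsed control. Take the setting with the most live transfected cells. Expect that near 250 V.

You might need fewer flasks by dropping pretreatment and pulsing normally with 70 µg/ml nocodazole in the cuvette. Apparent knock-in may rise around fourfold, but don't budget on it yet. The support is one reporter system, and other groups' experience varies. Pilot it against matched DMSO, sequence both junctions, and put your own fractions into the formula.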